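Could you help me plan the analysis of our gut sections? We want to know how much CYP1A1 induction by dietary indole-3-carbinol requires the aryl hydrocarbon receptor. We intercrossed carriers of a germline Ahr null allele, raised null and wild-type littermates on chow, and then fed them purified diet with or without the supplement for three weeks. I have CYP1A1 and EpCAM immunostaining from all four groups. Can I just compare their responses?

Staining like yours arises when dietary ligands activate a receptor, the receptor drives transcription, and the target protein accumulates. A section can therefore reflect past as well as current signalling. That matters when a receptor is deleted after food has already induced its target, since leftover expression can pass for independence. Such experiments call for withholding the ligand until deletion is complete.

Your nulls inherited their deletion and never had a working receptor, so there was no earlier receptor-driven expression to carry over. Go ahead with the usual comparison.

1. Confirm the genotypes, and image the same intestinal segment with identical settings.
2. Measure background-corrected CYP1A1 within EpCAM-positive epithelium, blind to group, and average it to one value per mouse.
3. Subtract the unsupplemented mean from the supplemented mean within each genotype, checking that wild types respond clearly.
4. Report 1 − (null induction / wild-type induction) with a confidence interval, and test the genotype-by-diet interaction.

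Any specific, reproducible induction in the nulls can be read as occurring without this receptor. You need no new cohort or feeding schedule.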